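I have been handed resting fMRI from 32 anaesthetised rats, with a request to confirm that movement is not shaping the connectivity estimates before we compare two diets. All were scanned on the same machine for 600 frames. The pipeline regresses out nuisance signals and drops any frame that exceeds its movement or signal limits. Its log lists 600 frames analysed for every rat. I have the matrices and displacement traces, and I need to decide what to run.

Would mean displacement miss something? It can when animals lose different amounts of data, because averaging the surviving frames hides both the worst movements and the loss. Then I would also test frames removed and proportion retained. But every rat kept 600 of 600, so nothing was hidden and neither measure varies. I will do the ordinary check, correlating each connection with mean displacement across rats and comparing that distribution with one from shuffled displacements. If they overlap by more than the customary 95%, I will proceed to the diets.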